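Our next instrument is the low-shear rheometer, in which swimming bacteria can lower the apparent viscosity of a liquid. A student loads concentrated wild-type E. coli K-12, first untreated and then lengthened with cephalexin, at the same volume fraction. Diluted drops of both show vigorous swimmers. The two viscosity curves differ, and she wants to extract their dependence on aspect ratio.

An immediate fit could credit shape with the work of adhesion. Lengthening by cephalexin can greatly increase aggregation through Antigen 43, and diluted drops hide this because collisions are rare. She should compare clumping at her top concentration over a full run. If that adhesin is responsible, she should measure both lengths in a flu deletion. The untreated mutant must reproduce its parent's collective motion and chemotaxis, and the lengthened mutant must swim properly without clumping. Only with adhesion excluded can she interpret those curves through aspect ratio.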